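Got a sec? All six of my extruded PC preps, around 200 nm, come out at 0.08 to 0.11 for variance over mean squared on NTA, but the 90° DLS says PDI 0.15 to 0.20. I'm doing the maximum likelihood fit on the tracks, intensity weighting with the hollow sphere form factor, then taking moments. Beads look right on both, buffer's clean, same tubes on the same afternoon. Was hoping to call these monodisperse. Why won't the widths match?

My best bet is the intensity weighting step. At 90° with a 633 nm laser, the hollow sphere weight peaks near 220 nm diameter and falls to zero near 340 nm, so it probably trims both tails and makes broad preps look narrow.

Take the mean and variance over mean squared straight from the number-weighted distribution, and compare those with the Z-average and PDI. Use an iterative likelihood fit, since forcing a lognormal can also narrow the result. If the widths now agree within about 0.05, you're done, though that's a rule of thumb and doesn't prove either is the true width. Otherwise, I'd check these in order:

- NTA may be missing small, dim vesicles, which beads wouldn't reveal because they're much brighter. Your NTA mean would tend to be too high. Record again at a higher camera level and lower detection threshold, and see whether the small tail grows.
- The width definitions differ, since PDI is the intensity-weighted variance over mean squared of the diffusion coefficient. With your intensity weights, w, normalised to sum to one, compare Σ(w/d²)/[Σ(w/d)]² − 1 with PDI and 1/Σ(w/d) with the Z-average. This may not close the gap, as it uses the same form factor.
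- Vesicles extruded at this size are often partly multilamellar or nonspherical, so DLS sees large ones that the thin shell model underweights. Your predicted Z-average would tend to be too low. Recalculate with some double shells to see how much it matters.
- The cumulant fit may be inflating the PDI. Refit the correlograms with second and third order terms, cutting off at about 10% and then 1% of the intercept. Shifts of several hundredths would make fitting uncertainty a substantial part of your gap.

If it's still unresolved, predict the correlogram from your NTA distribution and fit it exactly as you do the measured one. Field-flow fractionation with light scattering on one prep would be the independent fallback.

I wouldn't call these monodisperse either way, since a converted value under 0.1 isn't evidence of uniformity, and even 0.08 to 0.11 means a standard deviation around 30% of the mean. If the distributions show one peak, call them unimodal and reproducible, and report the unconverted NTA width and the PDI with their definitions.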